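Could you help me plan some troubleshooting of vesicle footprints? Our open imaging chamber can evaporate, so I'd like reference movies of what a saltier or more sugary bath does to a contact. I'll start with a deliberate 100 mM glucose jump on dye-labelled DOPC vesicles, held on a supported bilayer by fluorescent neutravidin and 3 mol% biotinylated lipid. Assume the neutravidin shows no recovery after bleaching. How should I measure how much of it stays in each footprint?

Most people would threshold the neutravidin image and track the bright area. That area shrinks even when nothing is lost, because opening blisters sweep linkers into the neighbouring contact and leave dark holes. Linkers that fail to recover after bleaching get swept aside too.

Instead, record both channels through the jump and add up the background-subtracted neutravidin signal across the adhered region. Correct for fading using a covered, unshocked chamber. Look into breakage or anchor pull-out if that sum declines or blisters stay fluorescent. Where early holes come with a steady sum, label the movie as redistribution with the neutravidin retained.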